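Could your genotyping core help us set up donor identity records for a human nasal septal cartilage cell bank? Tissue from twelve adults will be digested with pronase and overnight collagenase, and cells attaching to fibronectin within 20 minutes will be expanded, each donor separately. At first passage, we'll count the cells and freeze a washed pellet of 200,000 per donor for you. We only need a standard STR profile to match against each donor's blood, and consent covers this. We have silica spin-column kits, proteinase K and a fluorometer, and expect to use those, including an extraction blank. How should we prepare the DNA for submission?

Septal cartilage can be awkward for DNA extraction, because it has few cells within a dense matrix whose proteoglycans can clog columns and inhibit PCR. What reaches the core, though, is quite different from that tissue. Pronase and collagenase will have dispersed the matrix, and selection on fibronectin, medium changes, passaging and washing will have removed nearly all the debris and enzymes. The little matrix made in early monolayer culture gives me no reason to add a cartilage-specific extraction.

Quantity looks comfortable. At roughly 6 pg per diploid cell, 200,000 cells contain about 1.2 micrograms of DNA, whereas an STR reaction needs around a nanogram. Even poor recovery would leave plenty. Donors may differ in cellularity and growth rate, but counting the cells before pelleting removes that difference from the input.

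Could the rapidly adhering cells differ from blood in a way that affects identity? They are a selected population, yet they carry the same inherited alleles, and one passage offers little opportunity for the drift seen in long-cultured lines. An allogeneic marrow transplant could make someone's blood disagree with their cartilage, but that is a rare explanation for a mismatch and would not alter the preparation. Swaps or substantial mixing between cultures are what the blood comparison is there to reveal, and the extraction blank covers reagent contamination.

The planned kit is the right method. Resuspend each thawed pellet in the recommended volume of PBS and follow the cultured-cell protocol, with proteinase K and lysis buffer, typically for ten minutes at 56 °C. Bind, wash and dry the column as directed, then elute in about 50 to 100 microliters of Tris or low-EDTA buffer, carrying the blank through alongside. Measure double-stranded DNA on the fluorometer and dilute an aliquot to the concentration on the submission form. Send the twelve samples labeled by donor code and passage, together with the blank and the corresponding blood references.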